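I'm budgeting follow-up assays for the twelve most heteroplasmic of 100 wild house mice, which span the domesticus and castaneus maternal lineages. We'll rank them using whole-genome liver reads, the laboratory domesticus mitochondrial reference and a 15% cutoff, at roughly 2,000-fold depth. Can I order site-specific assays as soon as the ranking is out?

Your candidates differ in closeness to the standard used to rank them. When a side trait contributes to a score, it helps decide who reaches the extremes. Yeast screens for premature division, scored by how little volume cells gain beforehand, similarly pick up mutants that merely grow slowly.

Here I suspect that castaneus mice would crowd your list, wasting assays on false sites. In donkeys, a reference from another deep lineage inflates apparent heteroplasmy despite high depth and that cutoff, though the effect in your mice needs measuring.

Before ordering, map every mouse identically to a complete reference from each lineage. If the bias operates, each lineage should show more mixed sites on the other's. Choose your twelve, and their sites, from own-lineage alignments.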